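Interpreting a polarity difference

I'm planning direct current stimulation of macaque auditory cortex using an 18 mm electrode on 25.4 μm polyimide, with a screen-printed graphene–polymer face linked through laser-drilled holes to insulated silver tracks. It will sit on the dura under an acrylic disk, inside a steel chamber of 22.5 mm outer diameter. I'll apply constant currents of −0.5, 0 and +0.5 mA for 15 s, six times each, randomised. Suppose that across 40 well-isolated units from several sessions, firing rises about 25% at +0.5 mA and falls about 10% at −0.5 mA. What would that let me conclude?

An 18 mm disc has an area of about 2.5 cm², so 0.5 mA gives a mean current density of roughly 0.2 mA/cm². Applied at the dura, that is a plausible dose for shifting membrane potentials slightly and changing ongoing firing. Randomised order and the zero-current trials guard against drift, while effects that ignore polarity, such as heating, would not move firing in opposite directions.

Could bending during placement have cracked the printed layer and altered the dose? Thin polyimide puts little strain on its coating over such a gentle curve, and the acrylic disk holds it still. A constant-current source also compensates for added resistance until it reaches its voltage limit, and even an extra kilohm would cost only 0.5 V. A complete break would abolish both responses, and a partial crack would be shared by the interleaved polarities, so cracking would not explain this pattern.

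Provided the changes are consistent across sessions, with units from the same session treated as related observations, you can conclude that stimulation modulates firing in the sampled auditory cortex according to polarity. Anodal current at +0.5 mA raises it by about 25%, and cathodal current lowers it by about 10%, during 15 s applications. The result describes immediate modulation, with the increase being the larger average effect at this dose.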